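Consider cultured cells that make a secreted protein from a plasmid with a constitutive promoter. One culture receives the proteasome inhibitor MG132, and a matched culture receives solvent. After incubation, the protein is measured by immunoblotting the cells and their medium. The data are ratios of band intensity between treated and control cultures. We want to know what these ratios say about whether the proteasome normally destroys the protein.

Let m be mRNA abundance, and let t, d and s be the rate constants for translation, degradation and secretion. Cellular protein P is made at rate t × m and removed at rate (d + s) × P. At steady state these balance, giving P = t × m / (d + s).

Let f = d / (d + s) be the share normally degraded, and let r be the treated-to-control mRNA ratio. If the drug abolishes degradation and leaves t and s unchanged, the protein ratio is approximately r / (1 − f).

Expecting a stronger band assumes that r stays near one, but a constitutive promoter does not guarantee this. Long, high-dose MG132 can lower the transcript, and the band weakens whenever r is below 1 − f. For illustration, f = 0.2 and r = 0.25 give about a threefold drop despite real degradation. Secretion proceeds at s × P, so the medium loses signal too.

One ratio cannot determine two unknowns, which leads to this procedure.

1. Keep r near one. Pilot 1–10 µM for 2–8 hours, choosing the mildest exposure that accumulates polyubiquitin and preserves viability and mRNA.
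2. Measure r in every blotted condition as 2^(−ΔΔCt), using DNase, controls without reverse transcriptase and verified stable reference genes.
3. Account for redistribution by blotting lysate, medium and pellet.
4. If mRNA and protein both fall, measure turnover with a short chase. Dividing by r is insufficient, because translation may change and steady state may not hold.
5. Test an unrelated reporter in the same vector. If its mRNA also falls, suspect a promoter-level or global effect.
6. Confirm slower protein loss with epoxomicin in viable cells.

Evidence for the reversal is sparse, and its mechanism is unresolved. MG132 raises CMV-driven expression in some systems, so r must be measured.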